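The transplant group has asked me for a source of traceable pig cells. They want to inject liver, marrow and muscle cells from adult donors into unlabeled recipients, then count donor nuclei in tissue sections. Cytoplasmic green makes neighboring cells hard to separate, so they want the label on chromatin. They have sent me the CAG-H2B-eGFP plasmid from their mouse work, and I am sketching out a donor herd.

A nucleus only has to stand clearly above background to be counted, so extra brightness buys me little. It could cost me the donors, because CAG-H2B-eGFP piglets can seem normal and then suffer severe neurodegeneration at three to five months. Overexpression is the likely, though unproven, reason.

I'll settle for about half the brightness, which allows healthy adults. Using Cas9, I'll insert an internal ribosome entry site and porcine H2B-eGFP into the beta-actin 3′ untranslated region, preserving actin's coding sequence, stop codon and polyadenylation signal. The circular donor plasmid gets arms of about 1 kb and no promoter or drug marker. I'll sort fetal fibroblasts around day four, verify both junctions and the wild-type allele in single-cell colonies, and clone from uniformly green heterozygotes.

Since nobody knows a safe dose, I'll watch founders and their heterozygous offspring walk until well past five months before scaling up. I also need GFP to match DAPI in frozen donor tissues, or we will undercount grafts. Any paraffin sections will need anti-GFP staining.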